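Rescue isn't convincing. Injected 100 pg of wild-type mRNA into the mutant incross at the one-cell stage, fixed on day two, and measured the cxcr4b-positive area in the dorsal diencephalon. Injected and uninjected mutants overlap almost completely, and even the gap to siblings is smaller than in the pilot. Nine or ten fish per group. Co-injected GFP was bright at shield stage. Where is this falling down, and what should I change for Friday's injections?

I suspect the assay first. The gap between uninjected mutants and siblings has shrunk, which the mRNA can't explain, and nine or ten fish won't resolve partial rescue of a small difference. The cxcr4b domain marks a transient progenitor and early neuron population, so its area shifts with stage, as well as with staining time and tilt. Check when on day two you fixed. In zebrafish at about 28 hpf, the patches beside the midline are mainly pineal neurons, which can persist in mutants lacking habenular progenitors and hide both defect and rescue. Before Friday, remeasure this batch and the pilot blind, excluding the pineal, with one threshold rule and normalised to head width. If the gap returns, measurement was the problem. If not, suspect staging, staining or clutch variation, or an optimistic pilot.

The next likeliest problem is that the mRNA runs out. Much of it is gone after the first day, and habenular neurogenesis is only getting going during the second. GFP at shield shows that the injection worked, but says nothing about your protein later. Stain or blot for the protein or a tag at shield, 24 and 36 hpf if you can. Absence even at shield points to the third possibility, a bad transcript, so check the construct sequence and run the capped, polyadenylated RNA on a gel now.

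On Friday, split each clutch into uninjected, GFP only, 100 pg and 200 pg groups, adding 400 pg if you have enough embryos. Aim for 20 mutants per group, which means about 100 embryos each after allowing for losses. Use the pilot's parents if possible, and watch injected siblings for toxicity or overexpression effects.

Fix at about 36 hpf, when habenular cxcr4b is robust, staging by morphology since injection can delay development. Stain genotypes together, stop all groups at the same time before saturation, and measure each habenula in level dorsal views before genotyping. Keep spare embryos for brn3a at 48 hpf or confocal counts of HuC/D-positive habenular cells as a second readout. HuC/D also labels pineal neurons, so outline the structures with a nuclear stain.

If the baseline gap is clear but the protein disappears early, more mRNA is unlikely to help. Move to a Tol2 heat-shock or ubiquitous transgene, or establish specificity with a second allele.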